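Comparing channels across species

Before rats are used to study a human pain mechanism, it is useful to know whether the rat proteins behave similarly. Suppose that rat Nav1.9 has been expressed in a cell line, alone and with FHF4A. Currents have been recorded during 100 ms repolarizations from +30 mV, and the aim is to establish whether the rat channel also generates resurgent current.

Look first at the opening milliseconds. In human Nav1.9, FHF-dependent resurgence peaks near 2 ms, whereas a slowly growing, sustained current, probably window current, occurs even without FHF. Verify the timing for rat by overlaying normalized traces from both conditions. Measure the leak-subtracted peak after control tails subside and before any slow rise, then divide by the peak transient current. Report late current on its own. Counting it as resurgent can create a false positive, and subtracting it can erase a real response.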